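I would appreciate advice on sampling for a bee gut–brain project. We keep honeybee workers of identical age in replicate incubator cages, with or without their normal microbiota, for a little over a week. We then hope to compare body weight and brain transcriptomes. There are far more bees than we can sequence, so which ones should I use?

Decide after reading their cuticular hydrocarbons. Your cages will hold varying shares of lighter, forager-like bees, and their brain signature can dwarf the microbiota's. Sample generously and randomly, record weights and hypopharyngeal gland size, and save each unwashed abdomen for GC–MS. Assign states by clustering the profiles with those of hive nurses and foragers, using glands and weights as confirmation. Then sequence the same state mix from both treatments, and include state in your models. If microbiota changes that mix, draw brains randomly and show results both with and without state.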